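When does a second test tell you nothing new? Biologists check a fluorescent gene reporter by staining for the protein it should track. But if the reporter retains a scrap of that protein, the antibody can bind the reporter itself. The signals then coincide even in the wrong cells.

Pharmacists mill fragile drugs with a carrier, then inspect the powder by heat, X-rays and infrared light. All three can suggest success after much of the drug has been lost, probably to heat and shear, because none establishes how much remains intact. In each field, a single fault slips past every check.

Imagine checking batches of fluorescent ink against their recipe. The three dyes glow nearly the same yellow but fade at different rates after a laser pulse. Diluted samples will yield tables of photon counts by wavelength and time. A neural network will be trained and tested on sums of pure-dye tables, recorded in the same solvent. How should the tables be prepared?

Here the examination is made from the same material as the lessons, and so cannot expose that material's defects. Like the antibody, it returns what was put in. Scale each table as a whole, and the network will probably exploit tiny colour differences that real ink may not reproduce. It could ace its test and reject good batches.

The best starting point, on slender evidence, is to make it use fading rates. After summing the references, discard dim wavelengths, whose noise would be magnified, and scale every remaining decay to start at one. Treat ink samples identically. Then, just as the pharmacist must assay intact drug, measure accuracy on real inks mixed to known proportions.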